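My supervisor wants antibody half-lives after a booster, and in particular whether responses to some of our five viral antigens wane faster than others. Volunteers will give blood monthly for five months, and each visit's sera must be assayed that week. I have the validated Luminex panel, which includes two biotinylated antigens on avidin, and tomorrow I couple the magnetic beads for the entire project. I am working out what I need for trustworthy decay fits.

Bead age will track time since boosting. At 4°C, antigens, particularly biotinylated ones, can gain or lose signal, biasing each half-life differently despite plate normalisation. So tomorrow I'll aliquot the blocked beads in their usual storage buffer and immediately freeze them at −80°C, one tube per region per run, never to be refrozen. One thaw is normally tolerated, which I'll confirm against refrigerated beads after 24 hours. The six-month shelf life is only informal, so I'll check that freshly thawed control serum stays level for every antigen before fitting slopes.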